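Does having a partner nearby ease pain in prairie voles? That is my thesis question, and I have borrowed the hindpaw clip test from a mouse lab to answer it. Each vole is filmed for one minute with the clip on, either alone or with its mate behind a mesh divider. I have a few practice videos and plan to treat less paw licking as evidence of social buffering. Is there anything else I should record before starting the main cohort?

Time paw shaking as a main outcome, and keep scoring for about five minutes after unclipping. In mice, a stronger response can replace licking with shaking, so what looks like comfort could be greater pain. Record seconds and bouts of both behaviors. More shaking followed by persistent licking points to a heightened response, whereas buffering should lower responding without substitute pain behaviors or immobility. The mouse evidence is slim and may not transfer, so plot shaking against licking per vole, and pilot how quickly voles tested alone settle.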